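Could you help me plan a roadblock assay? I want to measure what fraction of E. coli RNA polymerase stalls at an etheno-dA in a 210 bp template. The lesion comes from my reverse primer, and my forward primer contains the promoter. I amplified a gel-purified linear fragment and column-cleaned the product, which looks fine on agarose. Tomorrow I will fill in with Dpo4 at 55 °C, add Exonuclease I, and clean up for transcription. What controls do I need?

Your most important control is template purity, and it calls for an extra column before the exonuclease. Agarose can miss primers that survived your first cleanup. On cooling to 37 °C, Dpo4 can extend them into double-stranded dimers that Exonuclease I cannot digest. Any dimer containing your promoter could compete for RNA polymerase and yield misleading short transcripts.

1. Purify as soon as bypass ends, removing polymerase and nucleotides. Dpo4 is too thermostable for a quick heat kill. You could bypass this column only if denaturing PAGE with SYBR Gold showed no primers in your PCR product.
2. Bring the eluate to 1X ThermoPol and save an aliquot.
3. Give each 100 µl a 4-minute digestion at 37 °C with 0.5 µl Thermolabile Exonuclease I.
4. Park it on ice, then give it 1 minute in a block already at 80 °C.
5. Purify again, with two washes and elution in 10 mM Tris-HCl, pH 8.0.

This precaution rests on limited, qualitative observations. Run the final DNA beside your aliquot on native and denaturing gels, and measure stalling only with preparations free of short products.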